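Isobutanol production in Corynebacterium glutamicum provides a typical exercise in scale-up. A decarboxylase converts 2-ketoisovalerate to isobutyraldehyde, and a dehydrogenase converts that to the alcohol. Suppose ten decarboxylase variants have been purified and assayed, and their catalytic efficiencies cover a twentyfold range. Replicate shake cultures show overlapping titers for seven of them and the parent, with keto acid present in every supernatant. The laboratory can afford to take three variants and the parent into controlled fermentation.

A quick ranking by speed could eliminate the best production strain. Under the heavier flux of a fermenter, a rapid decarboxylase may release aldehyde faster than it can be reduced. The injured cells then leave keto acid unconsumed, which resembles a need for still more activity. Shake cultures may show none of this.

Instead, treat all normally growing variants with parent-like titers as eligible, whatever their residual acid. Place them on an activity scale relative to the parent, using both kcat/Km and v = kcat × S/(Km + S) for a plausible span of substrate concentrations S. **Reserve a vessel for the least active eligible variant.** Add the highest flask producer, then one from the largest unsampled interval.

Collect time courses of biomass, keto acid, isobutanol, and, where feasible, aldehyde. Healthier growth with fuller conversion at low activity suggests overload. This approach rests on little evidence, so check by varying expression. A gain from lowering it supports overload, whereas a gain from raising it, with growth intact, favors faster enzymes. Confirm the winner by repetition and in fed-batch.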